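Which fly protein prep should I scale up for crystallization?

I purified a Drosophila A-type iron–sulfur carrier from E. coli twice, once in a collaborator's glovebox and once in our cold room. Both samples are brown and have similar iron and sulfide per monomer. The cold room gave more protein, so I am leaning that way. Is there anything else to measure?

Compare UV-visible spectra, ideally from one pellet split between atmospheres in identical buffers. Air can change a cluster's type or cysteine ligands while leaving the protein loaded. Different spectra mean defaulting to the glovebox. Matching spectra mean choosing whichever recovers more soluble, loaded protein. Should only air work on repetition, confirm cluster type independently.

Neither atmosphere always wins. Mouse ISCA2 purifies well anaerobically, while tagged ISCA1 can precipitate there yet keep transferable [2Fe–2S] in air. Reports are mixed, so check yours. Keep any later transfer assays anaerobic regardless.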